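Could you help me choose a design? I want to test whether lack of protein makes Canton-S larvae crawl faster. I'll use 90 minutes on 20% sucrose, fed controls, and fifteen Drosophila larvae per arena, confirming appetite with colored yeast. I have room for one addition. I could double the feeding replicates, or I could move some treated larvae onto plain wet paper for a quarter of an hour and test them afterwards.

You are relying on one behavior to certify the cause of another. That works poorly when the treatment has several consequences, because an animal can want two things at once and show each want in a different way. Measuring one of them more precisely tells you nothing further about the other.

In your dishes, the sugar that replaces the food is strong enough that it probably dehydrates the larvae. Expect them to drink about twice as much as controls. Extra feeding replicates would give you a convincing protein appetite beside a convincing speed increase, and you would be tempted to join them into one story.

Use the wet paper. Fifteen minutes on plain water returns crawling to roughly the fed level even though no protein has been restored, so increased yeast intake is no proof that protein hunger drives the speed. Test each readout for rescue in its own right. At 90 minutes, split the treated larvae between water and fresh sucrose, and handle the fed controls likewise onto fresh food. Fifteen minutes later, measure speed, yeast intake and, if you can, drinking. Rinse briefly and uniformly, or you may rehydrate the sucrose group by accident. Report recovery as pointing to water balance, and leave open a nutritional contribution to any difference that remains.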